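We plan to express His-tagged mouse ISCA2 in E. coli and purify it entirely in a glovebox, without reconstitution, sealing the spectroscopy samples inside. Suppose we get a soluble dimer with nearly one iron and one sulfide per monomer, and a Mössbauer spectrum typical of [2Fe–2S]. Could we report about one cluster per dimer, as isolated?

Best answer: You'd be describing a protein from a single set of handling conditions, which can mislead when those conditions lose or change it. Mouse ISCA1, for instance, can precipitate anaerobically yet stay soluble and loaded in air. The reason is unknown and labs' results conflict, so with that protein you should check both atmospheres, comparing spectra and then recovery.

That concern needs a protein that fares badly in the box. Yours is ISCA2, which purifies well anaerobically, and your samples never meet air that could alter the cluster. Mössbauer supplies the type, and the chemical analysis supplies the amount. Run the glovebox prep as planned and, given those results, report about one [2Fe–2S] per dimer as isolated from E. coli.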